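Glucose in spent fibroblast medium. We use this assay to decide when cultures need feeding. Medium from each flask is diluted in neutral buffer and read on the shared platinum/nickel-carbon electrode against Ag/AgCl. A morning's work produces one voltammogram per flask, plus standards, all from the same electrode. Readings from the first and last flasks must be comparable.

1. Apply −0.9 V for 20 s, unstirred, so platinum makes hydroxide.
2. Immediately sweep from 0 to +0.8 V and back, so nickel oxidizes glucose.
3. Hold −0.2 V for 60 s. This preserves sensitivity, probably by freeing gluconate from nickel, and step 1 cannot substitute for it. Never use 0 to +0.2 V here, since that harms reuse.
4. Only then change samples, so cleaning precedes the next pulse.
5. Reread the top standard periodically, because step 3 is not fully optimized. If raw currents drift, try neighboring negative potentials.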